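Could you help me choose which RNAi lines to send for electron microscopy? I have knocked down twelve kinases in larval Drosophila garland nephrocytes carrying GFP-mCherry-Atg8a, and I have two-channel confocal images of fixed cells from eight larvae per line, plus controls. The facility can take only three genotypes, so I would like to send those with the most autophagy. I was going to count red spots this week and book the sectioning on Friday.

Build your shortlist from the lines with the lowest whole-cell GFP. Nephrocytes appear to digest this reporter so quickly that more autophagy leaves dimmer cells, and their mCherry is unreliable, so spot counts could reverse your ranking.

Outline cells in identically acquired images, measure mean background-subtracted GFP, and average within each larva. Divide by the mean of control larvae with matching driver, temperature and UAS number. Send the three lines furthest below one.

Results vary between labs, so before booking, check that Tor RNAi lowers your signal and Atg5 RNAi raises it.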